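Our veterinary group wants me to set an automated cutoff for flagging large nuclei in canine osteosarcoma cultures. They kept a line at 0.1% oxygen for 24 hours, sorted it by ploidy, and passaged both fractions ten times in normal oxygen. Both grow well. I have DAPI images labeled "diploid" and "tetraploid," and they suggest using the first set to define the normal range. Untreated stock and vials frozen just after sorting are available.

The label "diploid" tells me what those cells were ten passages ago. They also went through severe hypoxia, after which initially normal nuclei can enlarge over successive passages toward tetraploid size. If that happened here, my cutoff would sit too high and miss the nuclei we want. The evidence comes from one human line, so I have to test this in dog cells.

Above all, I need a reference that was never exposed. I'll request fresh sorts of both ploidies from treated and untreated stock, using a cell cycle reporter and checking purity. We'll image those four cultures and the parental line at the start, every few passages, and at passage ten.

Provided the unexposed diploids stay stable, their passage-ten 95th percentile becomes my cutoff. I'll display log2(area / their median) on common bins and report each culture's median ratio and flagged proportion.

Meanwhile, the frozen vials can show whether the existing diploid fraction started smaller. Chromosome counts will establish its present ploidy, and independent sorts will help distinguish delayed change from overgrowth by stray tetraploids.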